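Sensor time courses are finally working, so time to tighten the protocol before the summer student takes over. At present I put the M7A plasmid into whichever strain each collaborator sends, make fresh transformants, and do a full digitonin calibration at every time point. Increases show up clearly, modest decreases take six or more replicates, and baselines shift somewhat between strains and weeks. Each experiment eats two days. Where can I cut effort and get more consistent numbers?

1. I'll check each strain's HAP1 genotype. Functional Hap1, as in W303, lowers free heme and often leaves M7A nearly empty, which could explain weak decreases and strain differences. There I'll pilot tighter-binding HS1 for decreases, checking that it isn't saturated.
2. I'll standardize on one host with an integrated sensor and start from frozen stocks, removing transformation time and copy number variation. Hap1-defective BY4741 keeps M7A partly occupied, suiting both directions. When a collaborator's background matters, I'll bank that strain and its matched parent once.
3. I'll calibrate once per strain per experiment, after checking that starting and final limits agree. Time points then need only background-corrected green/red ratios.
4. I'll fix the medium, harvest density and instrument settings, and normalize to a same-day reference culture.

Before the handover, I'll compare both protocols using three cultures and a succinylacetone titration to see how many replicates the student needs.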